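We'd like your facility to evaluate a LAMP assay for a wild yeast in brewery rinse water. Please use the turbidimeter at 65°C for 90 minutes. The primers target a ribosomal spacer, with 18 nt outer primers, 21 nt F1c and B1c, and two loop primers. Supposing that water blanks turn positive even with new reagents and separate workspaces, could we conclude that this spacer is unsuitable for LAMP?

You would be judging a site through one design, in which the fold-back segments are as long as two-strand thermodynamics recommends. Sequences joined in one molecule probably pair more stably than that model predicts. They can therefore carry dispensable bases, which may make it easier for primers to copy one another.

Here those bases would be in F1c and B1c. Cloudy blanks might reflect the length of your inner primers, and you would abandon a good spacer unnecessarily. A gel would help, as false products tend to smear while true products, including carryover, form ladders. Even a smear wouldn't condemn the site.

LAMP at this temperature is often cleaner or faster with both stems reduced to about 12-17 nt, although that remains to be tested for your yeast target and our mix. We suggest four FIP/BIP pairs, trimmed at their 5′ ends to stems near 17 nt and 57°C, 15-16 nt and 52°C, 14 nt and 47°C, and 12 nt and 40°C. With the other components fixed, we would run replicate positives and blanks for every pair, since background varies irregularly with length. The fastest clean pair would proceed to about 20 negatives and a dilution series in rinse water. If none is clean over 90 minutes, move to another site.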